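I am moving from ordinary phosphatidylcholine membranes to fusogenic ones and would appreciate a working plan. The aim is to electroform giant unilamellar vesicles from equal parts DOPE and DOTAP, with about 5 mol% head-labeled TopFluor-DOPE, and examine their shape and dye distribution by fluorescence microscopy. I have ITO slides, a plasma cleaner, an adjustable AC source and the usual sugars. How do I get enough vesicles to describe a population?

The essential addition to your equipment is a way of keeping the chamber at 3 ± 1 °C. Use it from the beginning. This composition produces no giant unilamellar vesicles under the standard DOPC protocol. Your plasma cleaner and a stronger, faster field will, on their own, get you only occasional multivesicular objects that fail to sediment. Vesicles appear when the film swells cold, and they become plentiful enough when you also increase the amplitude further and allow three hours.

Begin by cleaning the slides with nitrogen plasma. Spread 15 µL of the mixture at roughly 1 mg/mL, then vacuum-dry the film for 15 minutes. Build the chamber around a 1 mm spacer and fill it with 150 mM sucrose.

Cool the assembly to the target temperature and switch on the field, choosing a higher frequency and a larger amplitude than you would for DOPC. Maintain the temperature for the full three hours, and write down the amplitude so that you can adjust it next time.

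Near the end, coat your observation glass with 1 mg/mL avidin for 10 minutes. Move the suspension into osmotically matched glucose on that glass and wait 30 minutes at 20 °C for it to settle. You can do all the microscopy at room temperature once the vesicles exist.

They will look different from the ones you know. Expect bright ring-like domains, and expect the outlines to show no visible thermal motion. Neither is a reason to discard the batch, so record the domains as part of the dye distribution.

Finally, count the sedimented vesicles. If the number falls short, keep the temperature and duration fixed and raise the amplitude in successive preparations. Adopt the first setting that supplies the population you need.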